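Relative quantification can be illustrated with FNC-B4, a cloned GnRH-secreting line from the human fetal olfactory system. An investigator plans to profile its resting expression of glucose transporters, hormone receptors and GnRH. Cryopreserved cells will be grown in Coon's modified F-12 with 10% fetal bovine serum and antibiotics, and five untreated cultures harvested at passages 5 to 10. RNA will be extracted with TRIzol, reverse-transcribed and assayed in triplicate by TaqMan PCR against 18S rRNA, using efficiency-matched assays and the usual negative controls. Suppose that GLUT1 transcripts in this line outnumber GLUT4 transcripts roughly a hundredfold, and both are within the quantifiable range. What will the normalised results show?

Let's follow the material from flask to plate and ask whether any step treats the two transcripts differently enough to disturb a hundredfold gap.

We begin with thawing and culture. DMSO and freezing stress are gone after routine regrowth, and ordinary antibiotics should do little to these transcripts. Serum, medium glucose and growth on plastic can favour GLUT1, but those conditions define the resting state we are measuring, so they are already part of the supposed ratio.

Could the cells drift between passages 5 and 10? They could, but this is a cloned line over a short window. Even a twofold shift in either transcript would give us ratios of 50 to 200 in individual cultures, leaving the profile intact. Erasing the gap would take a major change of phenotype, which we have no reason to expect. Keeping the five cultures separate also lets us see any trend.

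Next, TRIzol stops RNA turnover quickly and recovers both messages similarly, while residual phenol or ethanol would tend to affect both assays. Genomic DNA could inflate the rarer GLUT4 signal, but the no-RT controls would reveal that. Reverse transcription needs random priming to capture 18S properly, and may copy the two messages with somewhat different yields. Matched PCR efficiencies don't correct that, so we allow roughly twofold uncertainty in the exact ratio, which is small beside a hundredfold. Finally, 18S is very abundant and may need dilution, but it cancels when we compare two targets in the same sample.

So we should see GLUT1 at roughly a hundred times the normalised level of GLUT4 across the five cultures. At near-perfect efficiency, GLUT1 crosses threshold about 6.6 cycles earlier, and its ΔCt against 18S is smaller by the same amount. GLUT4 will be low but quantifiable, at about 1% of GLUT1.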